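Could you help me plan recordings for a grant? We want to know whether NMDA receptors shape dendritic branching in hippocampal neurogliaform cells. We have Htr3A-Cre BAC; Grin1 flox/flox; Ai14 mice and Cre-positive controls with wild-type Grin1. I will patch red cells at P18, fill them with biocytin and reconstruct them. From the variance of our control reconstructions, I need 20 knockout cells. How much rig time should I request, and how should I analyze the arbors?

Request about 80 successful mutant fills for 20 null cells, or 40 if reduced function suffices. With this driver, expect only a quarter of red cells to lack synaptic NMDA current and half to keep NMDA/AMPA ratios above 1. Pooling could halve your branching effect. Loss does not improve between P6–11 and P16–21, although Nkx2.1-Cre gives nearly complete loss with the same allele.

Classify each cell while it fills. With GABA receptors blocked, measure peak AMPA current at −70 mV. Block AMPA receptors, measure peak NMDA current at +50 mV with the same stimulus, and divide NMDA by AMPA. Confirm a subset with AP5, and inspect absolute NMDA currents, since larger AMPA currents also lower the ratio.

Set the cutoff at the lowest ratio in controls matched for age and lineage. Plot branching against ratio, and analyze each side separately. The red cells above the cutoff are your within-slice controls.

These fractions rest on limited evidence, so run a pilot and recalculate the budget as cells needed divided by the fraction affected.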